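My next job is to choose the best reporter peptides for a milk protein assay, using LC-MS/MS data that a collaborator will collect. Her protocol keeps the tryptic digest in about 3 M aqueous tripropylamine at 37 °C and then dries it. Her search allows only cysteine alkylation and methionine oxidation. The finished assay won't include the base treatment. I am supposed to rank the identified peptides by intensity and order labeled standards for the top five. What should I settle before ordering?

I need to know whether the base distorts the ranking. Trace propionaldehyde in molar tripropylamine adds 40.031 Da to peptides, and the adducts survive drying and acidic LC-MS. Her search would miss them. Well-matched unmodified identifications remain valid, but those signals may be weaker, so I could reject good reporters.

I will search for +40.031 Da on N-termini and lysines, and request a control with a non-amine base at the same pH. If adducts are negligible, I will keep the ranking. Otherwise, I will rank from a digest that never meets tripropylamine before ordering anything.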